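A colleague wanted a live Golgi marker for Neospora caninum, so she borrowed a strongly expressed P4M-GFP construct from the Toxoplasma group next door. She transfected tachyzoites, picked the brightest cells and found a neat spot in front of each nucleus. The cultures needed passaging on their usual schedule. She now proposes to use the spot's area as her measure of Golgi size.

These images arise from a protein occupying PtdIns4P that the cell also needs. In Toxoplasma, abundant P4M can produce a Golgi-like spot made of small vesicles containing dense granule cargo, while growth stays normal. Neospora needs its own check before she measures anything. She should stain a dense granule protein in transfected and untransfected parasites. Cargo that bunches at the spot only with P4M indicates an induced structure. She should then use dimmer cells or the weaker binder GOLPH3, accept only levels that preserve the untransfected pattern, and confirm the location with an independent Golgi marker.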